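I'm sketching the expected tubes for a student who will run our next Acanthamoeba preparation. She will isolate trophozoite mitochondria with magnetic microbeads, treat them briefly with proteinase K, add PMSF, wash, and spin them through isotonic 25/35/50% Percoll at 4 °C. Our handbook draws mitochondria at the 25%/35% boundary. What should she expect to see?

Your sketch has to allow for an enzyme acting on the particles before they are separated. Things that are tied together settle at their combined density, and once the ties are cut, the heavier partner can sink further.

Isolated mitochondria are probably buoyed up by fragments of other organelles, held on by proteins that your enzyme can reach. The handbook's position applies to undigested material, and following it could make a good preparation look like a failed one. Any release of beads won't lift the band, because beads don't change which boundary it reaches.

Draw the main band one step lower, at 35%/50%, which is where proteinase K sends intact Acanthamoeba mitochondria. Beside it, draw an untreated control at 25%/35%, and have her run both. She should save each interface separately, compare organelle markers, and confirm integrity by protease protection.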